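Subtracting a blocked response measures everything that the blocker touches. Today's reading gave me an example from honey. Catalase destroys its peroxide, so the antibacterial activity that disappears is called peroxide activity. But catalase can blunt methylglyoxal too, another of honey's defences, for reasons that remain unsettled. Wherever two contributors yield to one tool, the named one can collect the credit for both.

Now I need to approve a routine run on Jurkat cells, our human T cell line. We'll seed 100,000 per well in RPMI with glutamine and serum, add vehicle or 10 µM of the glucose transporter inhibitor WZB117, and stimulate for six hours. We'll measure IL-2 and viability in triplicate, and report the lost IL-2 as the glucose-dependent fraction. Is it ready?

WZB117 is my catalase, glycolysis my peroxide, and respiration possibly my methylglyoxal. If the drug slows both pathways and both support IL-2, our fraction will include IL-2 lost through impaired respiration and could be too large. The viability stain won't warn me, since cells can respire less and stay alive.

So it isn't ready. In activated primary human CD4+ cells, this drug can lower oxygen consumption from 1 µM, probably off-target, long before glycolysis stops at around 100 µM. Other groups' results are mixed, and I can only suspect the same of Jurkats.

I'll first titrate that range in the flux analyser, watching respiration for 25 minutes with glutamine but no glucose, then adding glucose to 1 g/L to measure acidification. I need a dose that largely removes the acidification response while respiration and viability match vehicle, including after six hours in serum. If there isn't one, I'll rewrite the plan around glucose withdrawal and add-back.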